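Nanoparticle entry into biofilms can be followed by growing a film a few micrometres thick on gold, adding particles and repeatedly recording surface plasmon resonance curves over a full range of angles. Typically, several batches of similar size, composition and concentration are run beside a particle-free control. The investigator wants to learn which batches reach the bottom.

A quick ranking by resonance angle can dismiss particles that penetrate, because loosening may lower the angle for about eight hours either way. Read the reflectivity at the dip minimum instead, since scattering near the gold raises it earlier. Fit unrescaled dips, subtract the value at injection and the control's change, and rank by the size and speed of sustained increases. Avoid relying on the faint waveguide feature, which can vanish. Evidence remains limited, restructuring can also raise reflectivity, and weak scatterers may go unseen, so confirm depth by confocal imaging.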